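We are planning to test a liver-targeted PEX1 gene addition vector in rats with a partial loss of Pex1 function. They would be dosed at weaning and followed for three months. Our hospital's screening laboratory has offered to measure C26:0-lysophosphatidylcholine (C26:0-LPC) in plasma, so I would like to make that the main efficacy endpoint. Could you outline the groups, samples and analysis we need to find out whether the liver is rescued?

Find out whether C26:0-LPC follows liver recovery in your rats before making it the endpoint. In Pex1-G844D mice base-edited as newborns, it stays at untreated levels in plasma and liver through about four months, while total liver C26:0, fat staining and gene expression approach normal. Your species and therapy may behave differently, so build the comparison into this first cohort.

1. Set up treated mutants, vehicle-treated mutants and wild types of the same age. Give them one diet, because phytanic acid comes from food.

2. Collect plasma and liver from every rat at the endpoint. This matters most, since you need to see whether the readouts disagree within the same animals.

3. Confirm delivery by measuring vector copies and PEX1 expression in liver. These take the place of the corrected allele fraction used in editing experiments.

4. Stain frozen liver sections for fat, and score them blind.

5. Measure total liver C26:0, along with phytanic acid and C26:0-LPC in both liver and plasma. Do not settle for plasma total C26:0, which declines only modestly in the corrected mice.

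6. Express each lipid's response as the share of the disease gap closed. Subtract the treated mean from the vehicle mean, then divide by the vehicle mean minus the wild-type mean. Zero means no response, and one means normalization.

7. Read the responses together. If nothing improves, you have no verdict on the marker, and should examine delivery, expression and timing. If C26:0-LPC falls with the other readouts, retain it as a response marker. If it stays high while they recover, you have detected a mismatch, though not its cause.

In that last case, report the elevation without calling the treatment a failure or increasing the dose on its account. Write into the protocol now that liver rescue will then be judged by delivery, histology, total liver C26:0 and phytanic acid.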